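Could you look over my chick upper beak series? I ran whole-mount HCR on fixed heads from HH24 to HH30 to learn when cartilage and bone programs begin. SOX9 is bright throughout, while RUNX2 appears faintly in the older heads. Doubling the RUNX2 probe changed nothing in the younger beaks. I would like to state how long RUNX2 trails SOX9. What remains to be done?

Re-date both genes on fresh-frozen sections. Fixed whole mounts can miss faint transcripts in facial mesenchyme and create a false lag, which doubling the probe cannot rule out. Freeze unfixed heads in OCT, cut serial 12–20 µm sections through the beak, and fix on the slide in cold 4% paraformaldehyde for 15 minutes before ethanol treatment and HCR. Include every apparently negative stage, going younger until sections are blank. Require signal above adjacent no-probe controls in several embryos. The evidence comes from mouse jaw, so compare both preparations to learn whether your beaks behave similarly.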